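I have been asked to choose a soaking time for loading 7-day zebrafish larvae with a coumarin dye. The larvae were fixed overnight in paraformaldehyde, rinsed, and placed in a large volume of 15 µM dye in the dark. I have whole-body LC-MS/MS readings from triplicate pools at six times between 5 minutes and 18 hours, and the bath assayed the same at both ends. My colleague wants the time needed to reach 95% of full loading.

My first thought is to fit a rising exponential. When would that mislead me? Living larvae of this age can change their uptake or elimination during a soak, so a drug such as valproate can stay at a few percent of the bath and then drop overnight. That is not seen in every lab, and it needs checking by time course in live work.

These larvae, however, were fixed before they met the dye. They have no active metabolism or excretion, and no health to deteriorate. What remains is diffusion and partitioning into tissue from a bath that held steady, so the ordinary model is appropriate.

I will fit C(t) = Css × (1 − exp(−kt)) to the individual pools by nonlinear least squares. I will leave Css free, because tissue need not hold dye at the same concentration as water. Setting C/Css to 0.95 gives t = ln(20)/k, or about 3/k. After my usual look at the residuals, I will send my colleague that time with its confidence interval.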